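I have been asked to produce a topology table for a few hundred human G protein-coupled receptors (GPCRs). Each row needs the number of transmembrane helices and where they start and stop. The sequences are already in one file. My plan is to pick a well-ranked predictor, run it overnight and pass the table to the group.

A table made that way could have the wrong helix count in every other row. OCTOPUS and MEMSAT-SVM score well on general benchmarks, yet in at least one pipeline they find seven helices in only about half of a human GPCR set. Many other predictors hold up, some with lower general scores. I can't simply borrow someone's favorite, either, because results differ between labs, and HMMTOP and TMHMM even swap places.

So I should start from Swiss-Prot annotation or CCTOP, a consensus constrained by experimental evidence. I can expect seven helices for roughly nine receptors in ten, though the right count doesn't verify the topology.

If we want one fast tool, I'll run three or four, including HMMTOP and TMHMM, through our scripts on about 50 full-length receptors with well-supported counts, covering the large subfamilies. A tool needs about 90% agreement and no weak subfamily. Failing that, I'll check settings, trimming and parsing, and drop it if errors persist.

Tonight I'll download the Swiss-Prot annotations and queue CCTOP for the gaps.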